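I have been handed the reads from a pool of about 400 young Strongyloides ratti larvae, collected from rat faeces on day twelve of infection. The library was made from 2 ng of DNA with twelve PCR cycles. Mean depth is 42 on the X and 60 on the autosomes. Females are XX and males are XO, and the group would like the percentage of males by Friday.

A quick answer of 2(1 − 0.70), or 60% male, could describe a tube containing no males. That formula assumes females give an X:autosome ratio of 1. But PCR can under-represent very AT-rich fragments, and this worm's X is about two points lower in GC than its autosomes. Pure females can come out near 0.68, however deeply I sequence.

So I need the female baseline, b, first. I will ask for replicate libraries of infective larvae, which are all XX, matching our DNA input, polymerase, cycles, platform and mapping filters. With our ratio R, the male fraction is then m = 2(1 − R/b).

Borrowing b = 0.68 for now gives about −6%, effectively zero, since a 5% error in b moves the answer by roughly ten points. I cannot treat that baseline as a constant. The evidence is thin, labs' results are mixed, and mapping problems could contribute, so our own controls must settle it. On Friday I will report provisionally that these depths give no evidence of males.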